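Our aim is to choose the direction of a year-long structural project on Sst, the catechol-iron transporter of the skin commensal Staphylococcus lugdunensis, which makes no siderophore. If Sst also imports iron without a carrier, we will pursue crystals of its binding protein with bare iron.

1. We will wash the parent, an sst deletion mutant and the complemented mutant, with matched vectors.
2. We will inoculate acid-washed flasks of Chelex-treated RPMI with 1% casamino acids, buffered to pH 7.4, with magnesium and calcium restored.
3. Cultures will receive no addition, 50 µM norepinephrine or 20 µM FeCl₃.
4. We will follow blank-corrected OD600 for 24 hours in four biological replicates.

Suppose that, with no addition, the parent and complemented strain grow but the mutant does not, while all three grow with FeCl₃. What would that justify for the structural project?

The mutant's failure and its rescue by complementation would tie growth to Sst, and matched vectors make a plasmid effect unlikely. Rescue by FeCl₃ argues against a general growth defect and points to iron shortage. It also shows that abundant iron can enter without Sst, so that arm tells me nothing about what Sst binds.

The case for bare iron therefore rests on the flask with no addition being free of carriers, and I see nothing in the outline that establishes this. Chelex removes metal ions but leaves most organic ligands behind. Casamino acids at 1% supply ten grams per litre of an incompletely defined hydrolysate, which could contain catechol-like compounds, including oxidation products of tyrosine. Because the residual iron is scarce, a minute amount of such a ligand could be enough. Washing the cells reduces carryover from the starter culture, and acid washing cleans the glass, but neither changes what arrives with the medium.

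I also cannot take the absence of a siderophore to mean that the cells release nothing that binds iron, since ordinary metabolites can do so. And in aerated medium at pH 7.4, very little ferric iron remains free. Most will be complexed or hydrolysed. A catechol transporter collecting an unrecognised iron complex would give exactly the proposed pattern, and I think that is more likely than recognition of the bare ion. Growth with norepinephrine would confirm the known activity without separating these explanations.

Repeating the experiment with pure amino acids could implicate the hydrolysate, but continued growth would still leave ligands from RPMI or the cells as candidates. The question that matters for crystallography is more directly answered with the binding protein, which the project would need to purify anyway.

I would conclude with reasonable confidence that Sst supports iron acquisition in this medium, but I would not commit the year to bare iron on that result. I would first test the purified protein for specific, saturable iron binding in a defined buffer, with iron-norepinephrine as the positive control. I would check that the protein has not brought a ligand through purification, and keep the iron soluble during the assay, for example as ferrous iron without oxygen alongside very dilute ferric iron, so that precipitation cannot pass for binding.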